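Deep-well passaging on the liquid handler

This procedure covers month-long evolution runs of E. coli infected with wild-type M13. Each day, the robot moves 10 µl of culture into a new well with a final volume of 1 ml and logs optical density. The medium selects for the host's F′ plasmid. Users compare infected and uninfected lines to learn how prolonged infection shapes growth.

Most users first program dilution alone, which can lose M13 from most lines despite F′ selection.

1. Grow uninfected ancestor from frozen stock daily, so that it cannot evolve.
2. Match its density to the lines, then dilute it 1:100.
3. Dispense 980 µl of medium, 10 µl of culture and 10 µl of diluted ancestor, including for controls. This 1% supplement probably sustains phage through new infections.
4. Spot every line's filtrate on susceptible cells every five transfers and at the end, because fast growth can continue without phage. Check negatives by PCR.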